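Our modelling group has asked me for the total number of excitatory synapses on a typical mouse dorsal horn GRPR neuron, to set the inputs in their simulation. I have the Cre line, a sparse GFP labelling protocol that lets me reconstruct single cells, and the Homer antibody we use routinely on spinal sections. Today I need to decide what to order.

Most people would count Homer puncta over each reconstruction, but that would leave the model short of inputs. Many synapses on GRPR cells barely stain, even though their neighbours are bright and Homer1 mRNA is normal. I will order Cre-dependent PSD95-tagRFP virus, co-inject it with the sparse GFP fill, and perfuse about 18 days later. Then I will reconstruct cells expressing both and total the red puncta in spines and shafts. I will call this an estimate and check spine density against fill-only cells, since the tag may miss or alter synapses.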